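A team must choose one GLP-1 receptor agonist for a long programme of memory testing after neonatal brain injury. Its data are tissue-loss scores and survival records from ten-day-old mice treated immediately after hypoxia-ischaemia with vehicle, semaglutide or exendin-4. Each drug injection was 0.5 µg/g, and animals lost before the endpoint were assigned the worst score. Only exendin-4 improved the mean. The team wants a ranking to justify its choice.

Rank the drugs only after finding a dose of each that leaves injured pups with normal blood glucose and no excess deaths. The reason follows from how the mean arises.

Let V be the untreated score, P the drug's protection and H the extra damage from low glucose. Survivors average roughly V − P + H. If a fraction d die and receive the maximum score M, then

mean = (1 − d)(V − P + H) + dM.

Ranking means therefore ranks protection reliably only when H and d are similar between drugs. Equal doses do not ensure this, because semaglutide can produce lasting hypoglycaemia and deaths where exendin-4 does not.

Obtain d from the records and report survivors separately. To see whether H is plausible, sample glucose in injured pups before injection and 0.5, 2 and 24 hours afterwards. To shrink both terms, titrate single semaglutide injections across 0.1–0.5 µg/g, correcting falls with oral glucose, initially 2 mg/g, and remeasuring.

This explanation is probable rather than established. Test it by crossing vehicle, the original dose and a lower dose with glucose or none. If the supplemented original dose beats supplemented vehicle, masking gains support.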